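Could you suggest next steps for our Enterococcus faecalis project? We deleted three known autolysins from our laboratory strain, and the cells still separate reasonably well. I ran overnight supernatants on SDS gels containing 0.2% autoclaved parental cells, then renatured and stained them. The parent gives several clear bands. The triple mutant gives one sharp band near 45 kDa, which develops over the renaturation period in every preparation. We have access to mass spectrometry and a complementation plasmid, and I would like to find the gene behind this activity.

Keep your present substrate. Normal walls become a problem when a mutant still separates but its lanes are blank, probably because a weak enzyme cannot release enough material from a heavily cross-linked network. That calls for cells of a less cross-linked derivative of the same strain. Your enzyme already clears parental cells reproducibly, so you can go straight to identification.

1. Prepare fresh triple mutant supernatant. Run about 20 µL on your usual substrate gel, and run the same sample on an ordinary gel with the same acrylamide percentage and markers. Concentrate the sample for the ordinary gel if protein is scarce.
2. Renature and stain the substrate gel exactly as before, and locate the band against the markers.
3. Cut the matching region from the ordinary gel and submit it for mass spectrometry. This avoids the proteins contributed by embedded cells.
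4. List every predicted wall hydrolase in the slice. Several may migrate together, and the most abundant need not be the active one.
5. Delete each candidate separately in the triple mutant. Test the supernatants beside that of the triple mutant, using one batch of substrate, and look for loss of the 45 kDa band.
6. Complement any deletion that removes the band, with an empty plasmid as the control. The band should return only with the gene.
7. Purify the protein and confirm that it digests your strain's walls in solution. Use native and acid-stripped walls side by side, since removing wall polymers helps some enzymes and stops others.

Give steps 5 and 6 the most care, because they tie the band to a gene. Examine chain length in the new mutants too, before crediting this enzyme with separation. Other hydrolases may remain undetected, but that does not hinder identifying the one you can see.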